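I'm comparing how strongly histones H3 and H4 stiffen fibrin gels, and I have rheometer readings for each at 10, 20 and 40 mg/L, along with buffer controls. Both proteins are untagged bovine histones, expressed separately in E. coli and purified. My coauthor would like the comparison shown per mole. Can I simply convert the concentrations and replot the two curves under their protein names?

Yes, you can. That conversion misleads when the supposed H3 is the arginine-rich calf thymus fraction, type VIII-S, in which H4 and H2 variants may far outweigh H3. Your proteins were expressed separately in bacteria, so each stock contains one histone.

Divide mg/L by 15.3 for H3, giving 0.65, 1.31 and 2.61 µM. Divide by 11.3 for H4, giving 0.88, 1.77 and 3.54 µM. Plot stiffness relative to the buffer controls, keep both protein names, and compare the curves where their molar ranges overlap.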